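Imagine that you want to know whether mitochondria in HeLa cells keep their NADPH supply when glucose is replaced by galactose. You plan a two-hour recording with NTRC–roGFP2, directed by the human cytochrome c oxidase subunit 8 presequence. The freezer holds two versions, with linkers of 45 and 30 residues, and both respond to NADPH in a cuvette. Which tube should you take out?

Take the 30-residue tube. The cuvette cannot help you choose, because the two respond essentially alike there. In the cell, however, the shorter one reaches mitochondria, while the longer one glows in the cytosol despite its presequence. You could record a beautiful galactose curve from entirely the wrong place.

Why? Most likely the longer protein is not imported. We presume length is responsible, though its particular linker sequence could be.

Your construct should therefore run presequence, reductase with both catalytic domains, 30-residue linker, roGFP2. Overlay its image with a mitochondrial dye before you look at a ratio. Then calibrate the 405/488 nm ratio in those mitochondria, reducing fully with dithiothreitol and oxidizing fully with peroxide.

Bring two controls. One is the same sensor with the reductase's four active-site cysteines turned into serines, which exposes changes unrelated to NADPH sensing. The other is a dish left in glucose for the same time, because the signal can drift toward oxidation.

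Credit galactose only with the mitochondrial change that exceeds both controls.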